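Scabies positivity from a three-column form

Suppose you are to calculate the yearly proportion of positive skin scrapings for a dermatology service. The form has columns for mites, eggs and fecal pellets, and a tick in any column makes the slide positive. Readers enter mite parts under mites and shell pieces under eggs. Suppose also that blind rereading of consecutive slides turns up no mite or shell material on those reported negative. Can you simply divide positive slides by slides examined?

Check first where readers record broken material. Roughly a third of human blade scrapings with any scabies material can hold fragments without an intact mite or egg. A form restricted to whole mites, whole eggs and pellets calls those slides negative unless pellets are present too. Your readers, however, enter the pieces in the existing columns, so these slides already count as positive, and the blind rereading gives no sign that any are slipping through. Keep the form, divide positive slides by slides examined, and report that proportion.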